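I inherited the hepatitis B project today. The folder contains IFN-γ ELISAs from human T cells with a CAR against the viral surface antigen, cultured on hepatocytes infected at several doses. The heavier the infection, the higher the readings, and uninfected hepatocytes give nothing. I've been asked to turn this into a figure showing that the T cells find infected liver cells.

Heavier infection puts more antigen-coated particles into the medium, including virions and, for this virus, subviral particles. Those might fire the CAR and draw the same curve without any hepatocyte being recognised. I don't know yet whether ours responds to them. I'll titrate purified particles onto T cells alone, alongside irrelevant-CAR and non-transduced controls, and measure IFN-γ a day later. I can't just subtract that signal, as the responses needn't add. For the figure, I also need hepatocyte surface staining and specific lysis. Meanwhile, my legend will say "response to cellular antigen, particle antigen or both".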